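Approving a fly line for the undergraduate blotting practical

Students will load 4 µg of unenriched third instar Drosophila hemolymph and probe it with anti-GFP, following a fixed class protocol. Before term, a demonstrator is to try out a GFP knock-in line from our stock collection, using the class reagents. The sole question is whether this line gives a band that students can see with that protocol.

The thing being judged here is the band itself, under conditions that will not change. Hemolymph westerns do miss many tagged proteins that circulate, which matters when an empty lane is used to argue that a protein isn't secreted. That kind of claim calls for several known circulating proteins to gauge the miss rate. The practical makes no such claim, and an invisible fusion is unsuitable whatever the reason, so ordinary controls suffice.

1. Prepare a few independent samples exactly as the students will, because the band must appear reliably under their conditions.
2. Include one proven GFP-positive sample, to show that transfer and detection worked.
3. Run untagged hemolymph alongside, so that a background band isn't mistaken for the fusion.
4. Image with the class settings and look at the expected size, since a band that needs special treatment is of no use to students.
5. Repeat the blot if the positive control fails. Otherwise, approve the line if its band is consistently clear, and choose another if it is faint or absent.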